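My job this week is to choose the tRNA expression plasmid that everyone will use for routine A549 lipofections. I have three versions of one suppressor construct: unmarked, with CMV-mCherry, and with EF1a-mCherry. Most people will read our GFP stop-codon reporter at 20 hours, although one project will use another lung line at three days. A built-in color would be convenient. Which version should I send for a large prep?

I'm tempted to choose whichever gives the most red cells, but people need tRNA activity. In lipofected A549 cells, either marker cassette substantially shrinks the fraction with readthrough. The CMV version would fool me twice at 20 hours, with a normal marker count and normally bright responders.

So the unmarked plasmid is my benchmark. I'll transfect all three at equal copy number, level the total DNA with promoterless filler, and compare green cells as a percentage of everything alive.

If the marked versions lag, I'll first try the unmarked one plus a separate mCherry plasmid. I can't assume that restores activity, so it gets scored against the benchmark too.

What about the three-day project? The loss is known for closely spaced cassettes in A549 cells during the first day. It isn't established for their line and timing, so they need the same comparison at their own endpoint.

I'll stock a combined plasmid if its measured readthrough covers our needs. Otherwise, the unmarked version goes for the large prep.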